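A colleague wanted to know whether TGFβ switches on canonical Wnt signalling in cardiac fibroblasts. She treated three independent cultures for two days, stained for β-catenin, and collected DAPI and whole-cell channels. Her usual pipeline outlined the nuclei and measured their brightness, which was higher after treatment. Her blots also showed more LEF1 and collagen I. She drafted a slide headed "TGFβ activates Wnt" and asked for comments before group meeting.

**Review**

The heading goes beyond the data, chiefly because the pipeline never looks outside the nucleus. A fibroblast exposed to TGFβ can gain β-catenin in every compartment while canonical transcription stays uninduced. Its nucleus then looks bright, as it would after real activation. LEF1 and collagen I can rise in the same circumstances, as can TCF7 and "active" β-catenin, so further blots for these would not settle it.

The useful question is whether the nucleus gained more, proportionally, than the cytoplasm. She can start with her existing images, but the full analysis needs these steps.

1. Run vehicle and TGFβ with secondary-only cells, APC knockdown and a non-targeting control. Because true activation also increases cytoplasmic β-catenin, the knockdown must establish how far the readout moves.
2. Keep the DAPI outlines, add cell boundaries from the whole-cell channel, and treat the area between them as cytoplasm.
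3. Record the nuclear mean N and cytoplasmic mean C for each cell. Obtain the backgrounds Bn and Bc from the secondary-only cells.
4. Compute **(N − Bn) / (C − Bc)** per cell. Uncorrected uniform background biases this towards one, most strongly in the dimmest cells.
5. Reduce each condition to one summary per culture, and compare each treated culture with its own vehicle.
6. Put both compartment intensities on the slide with the ratio. If TGFβ altered spreading, verify the answer using a perinuclear band of cytoplasm.

Brighter nuclei with a higher ratio would support her heading. Brighter cells with an unchanged or slightly reduced ratio would mean that β-catenin accumulated without concentrating in nuclei. Neither outcome addresses noncanonical signalling.

Findings differ among laboratories, and TGFβ may really activate the pathway in her cardiac cells. She should check with a serum-matched TOP/FOP assay or AXIN2 measurement before choosing the final title.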